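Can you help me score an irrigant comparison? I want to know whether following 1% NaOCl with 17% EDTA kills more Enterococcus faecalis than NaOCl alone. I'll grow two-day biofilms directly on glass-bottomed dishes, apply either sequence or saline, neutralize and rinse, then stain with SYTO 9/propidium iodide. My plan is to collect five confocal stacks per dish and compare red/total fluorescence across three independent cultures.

A hasty red/total score can overstate killing when the biofilm sits on root dentin, because dentin exposed to NaOCl and EDTA fluoresces red after staining even if it was never inoculated. That is why roots are prepared without NaOCl, and why their background must be distinguished from bacteria when NaOCl is the treatment.

Your biofilms grow on glass. Whether that background comes from retained dye, autofluorescence or the tissue's own nucleic acids, it requires dentin, and your dishes contain none. The usual reading applies.

Stain all dishes for the same time and keep laser power, gain and pinhole constant. Take your five stacks at preselected positions, and apply the same thresholds throughout. For each stack, calculate red/(red + green) as your measure of membrane-damaged cells. Average the stacks within each dish, then the dishes for each treatment within each culture.

Go ahead with the three groups as designed, and read a higher red fraction after NaOCl plus EDTA than after NaOCl alone as greater killing.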